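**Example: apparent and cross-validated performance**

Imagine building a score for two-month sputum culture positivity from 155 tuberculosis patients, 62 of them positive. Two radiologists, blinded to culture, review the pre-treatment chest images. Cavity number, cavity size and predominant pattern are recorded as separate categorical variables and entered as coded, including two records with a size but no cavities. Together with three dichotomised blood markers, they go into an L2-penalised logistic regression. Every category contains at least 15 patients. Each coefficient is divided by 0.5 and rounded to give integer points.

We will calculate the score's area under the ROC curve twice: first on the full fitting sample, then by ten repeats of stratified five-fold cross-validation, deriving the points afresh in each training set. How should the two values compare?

Let's count what we are fitting. With three or four levels per imaging variable and three binary markers, we have roughly nine to twelve coefficients for 62 positives, or five to seven events each. That allows some overfitting, tempered by the penalty. The full-sample AUC gets credit for fitted noise, while the cross-validated AUC does not, since we derive the points afresh.

Could the two contradictory records upset this? They make up 1.3% of patients and at most two of 15 in any category. They may be all that distinguishes the two variables' no-cavity categories, which could destabilise an unpenalised fit, but L2 shrinks precisely such weakly supported contrasts. A coefficient near a rounding boundary might move by one point. Still, these patients enter only about 2 to 3% of positive-negative pairs, and only some of those rankings would change. We would expect an effect of roughly 0.01 or less, largely shared by both estimates.

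Do we run short within folds? Each training set has 124 patients, about 50 positives and typically at least 12 members of each category, so losing a category is very unlikely. Training on 80% adds only slight pessimism. Test folds of 31 will be noisy individually, but repeated averaging removes most of the noise from splitting.

We should therefore see the apparent AUC modestly above the cross-validated mean, by roughly 0.03 to 0.07, with a larger gap if the predictors are weak. The cross-validated value is the better guide to performance in similar new patients.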